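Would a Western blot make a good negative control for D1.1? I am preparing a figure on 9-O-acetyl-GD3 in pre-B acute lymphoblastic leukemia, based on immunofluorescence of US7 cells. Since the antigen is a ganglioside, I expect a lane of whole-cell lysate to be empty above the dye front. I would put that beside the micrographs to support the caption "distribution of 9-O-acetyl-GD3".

Expect bands in that lane. D1.1 detects numerous US7 proteins, including bands around 75 and 100 kDa. The latter contains nucleolin, which D1.1 probably recognizes. O-acetylated sugars resembling the ganglioside's are the likely cause, so proteins may be contributing to your images as well.

You can make the blot informative by treating replicate strips with active or inactive 9-O-acetylesterase before probing. Include an isotype control, and verify acetyl removal with esterase-inactive hemagglutinin-esterase Fc. Bands that vanish only after active enzyme are O-acetylated proteins that could add to the fluorescence. Those that remain, or show up with the isotype control, reflect other binding or background.

Evidence for the ganglioside has to come from a lipid extract. Prepare one without alkali, to preserve the O-acetyl groups, and try mass spectrometry or thin-layer immuno-overlay. Even a positive extract cannot assign the pattern in your micrographs to the lipid.

Caption the images "D1.1 immunoreactivity", and mention that the ganglioside is present only after the extract shows it.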